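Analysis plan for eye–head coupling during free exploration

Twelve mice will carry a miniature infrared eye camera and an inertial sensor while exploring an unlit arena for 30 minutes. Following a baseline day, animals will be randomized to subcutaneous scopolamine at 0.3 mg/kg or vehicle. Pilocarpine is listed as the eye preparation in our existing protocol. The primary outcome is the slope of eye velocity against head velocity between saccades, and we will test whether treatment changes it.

Each eye position comes from fitting the pupil's outline, which becomes unreliable when a wide pupil extends behind the lids. Pilocarpine ordinarily prevents this, but scopolamine blocks its receptors, so errors would concentrate in the treated arm.

We will therefore add brimonidine 0.2%/timolol 0.5% to reduce adrenergic drive to the dilator. Both arms will receive both preparations at every session, including baseline, to avoid confounding.

Provisionally, the filmed eye gets 1–2 μL of the mixture at injection and an equal volume of 1–2% pilocarpine at minute 5, with surplus wicked away. Exploration runs from minute 20 to minute 50. Because this timing is unvalidated and the benefit anecdotal, a dark pilot under scopolamine will establish the smallest dose that preserves tracking.

Slopes will be calculated after correcting calibration for pupil diameter, and changes from baseline compared over matching time windows. Shallow slopes alone will not justify exclusion. Since the added drugs can cause sedation and cardiac slowing, we will record alertness and temperature, and compare vehicle-injected pilot mice with and without them.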